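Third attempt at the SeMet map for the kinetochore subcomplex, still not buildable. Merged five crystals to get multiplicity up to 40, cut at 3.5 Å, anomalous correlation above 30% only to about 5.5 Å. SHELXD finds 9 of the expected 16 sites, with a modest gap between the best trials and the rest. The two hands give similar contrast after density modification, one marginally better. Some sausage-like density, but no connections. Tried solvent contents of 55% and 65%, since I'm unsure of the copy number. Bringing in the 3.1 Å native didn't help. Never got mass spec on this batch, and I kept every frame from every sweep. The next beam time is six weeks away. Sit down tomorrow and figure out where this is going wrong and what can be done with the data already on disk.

My best bet is that damaged frames and non-isomorphous crystals are diluting the signal, leaving a partly correct substructure. I'll start by rescaling each crystal separately, dropping frames once the relative B has fallen by about 10 Å², and clustering in xia2.multiplex or BLEND with consistent indexing. If a subset gives better anomalous correlation than the full merge, that's my working set. I'll check screw axes and twinning along the way.

Next I'll rerun SHELXD with 10,000 trials at cutoffs from 4.5 to 6 Å, asking for 8, 16 and 32 sites. Nine could be nearly all the ordered sites, so recurrence across independent subsets matters more than the count. Poor incorporation is the other suspect, so I'll send leftover protein for intact mass and check the fluorescence scan against the collection energy.

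Then I'll complete the sites in Phaser and run density modification in both hands, at solvent contents calculated for each plausible copy number. Self-rotation and the sites may reveal NCS for averaging. The native may be non-isomorphous, in which case it belongs in cross-crystal averaging once the hand is settled. If its cell is several percent off, domains may have moved, so I'll average first with any mildly non-isomorphous SeMet crystal left out of the merge and, if connectivity improves, place that density in the native domain by domain.

If the hands still don't separate, I'll try AlphaFold fragments for MR-SAD, checking for anomalous peaks at methionines. With no progress in a week, I'll start a verified SeMet batch and plan tantalum bromide soaks for the beam time.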